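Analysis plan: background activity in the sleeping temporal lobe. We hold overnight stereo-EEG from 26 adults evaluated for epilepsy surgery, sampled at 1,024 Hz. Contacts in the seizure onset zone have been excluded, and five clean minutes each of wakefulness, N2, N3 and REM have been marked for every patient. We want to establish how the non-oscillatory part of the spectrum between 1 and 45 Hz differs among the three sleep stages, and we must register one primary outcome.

These are intracranial recordings, and their log-log spectra usually bend within 1–45 Hz. When that bend, the knee, moves lower, more of the range lies on the falling portion, so a straight-line fit steepens even if the fall itself is unchanged. Our primary outcome will therefore be knee frequency.

We expect the knee to be highest in wakefulness and much lower in N3 than in N2 or REM. With the knee modelled, the exponent should be nearly equal across the three sleep stages, although higher in wakefulness. We predict neither the N3 maximum of broadband slopes nor the REM maximum common at 30–45 Hz.

1. We will base power on knee frequency, converting Cliff's δ with d = √2·Φ⁻¹((δ+1)/2), which assumes normality and equal variances. Region-level d may approach 2 for N3 contrasts and half that for the uncertain REM–N2 contrast. We will assume smaller effects for patient-level tests.
2. We will compute Welch spectra with 15-second windows and inspect each stage for a bend.
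3. We will fit log10 P(f) = b − log10(k + f^χ), with offset b and exponent χ, and also the fixed model with k = 0. Both may include up to eight peaks, 1–12 Hz wide.
4. Within stages, we will compare BIC = N·ln(MSE) + p·ln(N), preferring the lower value. N counts frequency bins, and p is three per peak plus two (fixed) or three (knee). R² cannot decide, because spurious peaks absorb the bend.
5. We will calculate knee frequency as k^(1/χ), flag values outside 1–45 Hz, and compare stages within patients. Exponent similarity will be tested against a preregistered equivalence margin.
6. We will fit a line from 1 Hz to the knee, since the assumed plateau may tilt differently by stage.
7. We will report knee frequency with both exponents. A steeper line with a lower knee and level χ will be called a knee shift, without inferring altered excitation-inhibition balance.

These expectations rest on limited exploratory evidence, so equivalence must be demonstrated in our own data.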